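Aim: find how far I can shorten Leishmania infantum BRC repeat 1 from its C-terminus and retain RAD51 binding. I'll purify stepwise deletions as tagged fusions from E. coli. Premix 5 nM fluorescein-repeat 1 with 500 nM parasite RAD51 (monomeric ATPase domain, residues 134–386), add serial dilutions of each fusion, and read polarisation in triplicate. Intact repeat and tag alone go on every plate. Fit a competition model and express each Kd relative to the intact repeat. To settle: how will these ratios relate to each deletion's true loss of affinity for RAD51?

Your peptide starts in E. coli as an exposed tail on a folded tag, where proteases could trim it. Clipped material that retains the tag could survive purification and count towards concentration while competing poorly. The ratio would then be inflated by the difference in active fraction between that deletion and the intact repeat. A twofold error requires one preparation to have only half the active fraction of the other, which is substantial degradation, whereas losing an important binding element will probably cost severalfold or more. This is unlikely to move your boundary, and intact masses of the constructs on either side would confirm their endpoints.

In the well, the fusion can remain free or displace the probe from RAD51, and your tag-only control covers displacement by the carrier. I considered whether shortened RAD51 leaves behind contacts that the repeat's C-terminus needs. To mislead you, those residues would have to bind mainly to the missing region. BRC repeats, however, place both their FxxA motif and their downstream module on the ATPase domain, which you retain. Removing the N-terminal region also removes RAD51's own competing oligomerisation motif, making the construct well suited to this comparison.

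At the fitting step, some competitor is bound, which matters at 500 nM RAD51. A competition model using mass balance handles that depletion. Errors in probe affinity are shared across constructs and largely cancel in the ratios, while very weak deletions may simply fail to finish their curves.

I expect your ratios to track the true losses of affinity, with differences below roughly twofold treated cautiously. Go ahead, report lower bounds for deletions that barely displace the probe, and take the shortest construct whose Kd remains near that of the intact repeat as your C-terminal limit.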